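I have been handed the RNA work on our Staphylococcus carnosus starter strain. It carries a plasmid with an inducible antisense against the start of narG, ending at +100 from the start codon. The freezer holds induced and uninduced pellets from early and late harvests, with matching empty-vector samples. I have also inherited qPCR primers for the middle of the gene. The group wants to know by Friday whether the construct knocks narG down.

An antisense can deplete the signal where it pairs while the rest of the message stays almost unchanged, possibly because the downstream piece survives cleavage. My inherited primers could therefore make a working construct look useless, and a second downstream pair would share their blind spot. Nor can I put both primers inside the target, where they would count the antisense and its plasmid.

So my main assay has to cross the boundary. I will order a forward primer at about +10 to +30 and a reverse primer within +160 to +200. That product needs RNA running unbroken through most of the paired site. The antisense has no reverse primer site, so it cannot amplify exponentially.

What else do I need? An amplicon around +250 to +370 and one in each later operon gene will show how far any loss reaches. One primer in the transcribed vector sequence and one in the insert will measure the antisense. DNase-treated RNA, copied with random primers, will serve all of these. I will run both harvests, since antisense levels and knockdown can fade.

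For each amplicon separately, I will take ΔCt as target minus reference, subtract the uninduced ΔCt from the induced, and report 2^(−ΔΔCt) as the fraction remaining.

Before believing a drop, I need the boundary pair to give essentially nothing on chromosome-free plasmid and to ignore inducer in empty-vector cells. Abundant antisense might also hinder the reactions, so I will reverse-transcribe an equal mix of induced and uninduced RNA and look for their linear average.

A fall at the boundary alone means a local effect. If later genes fall too, they may contribute to any phenotype. If nothing falls although the antisense is induced, I will assay nitrate reductase, because translation could still be blocked.

The evidence for this positional effect is thin, and labs differ. Comparing my two narG amplicons will tell me whether it applies here.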